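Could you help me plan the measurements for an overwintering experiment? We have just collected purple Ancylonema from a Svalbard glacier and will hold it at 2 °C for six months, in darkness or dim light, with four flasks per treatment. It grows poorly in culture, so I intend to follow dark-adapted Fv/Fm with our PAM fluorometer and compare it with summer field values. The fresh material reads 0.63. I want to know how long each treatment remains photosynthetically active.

Pair every Fv/Fm reading with a rapid light curve, and count a flask as active only while electron transport is measurable. Fv/Fm expresses the potential efficiency of any photosystem II that still fluoresces. It can remain around 0.5, as in active field algae, after transport under light has become undetectable, however well your replicates agree.

Start now, while the material is fresh, and sample weekly at first. The measures can separate within weeks of darkness, although there is too little evidence to predict the timing in your flasks.

1. Keep each aliquot dark for a fixed time of five minutes or longer. Record minimum and maximum fluorescence, and calculate Fv/Fm = (Fm − Fo)/Fm.
2. Expose that aliquot to nine rising light levels of 20 seconds each. For such dark cells, try a top level near 3,500 µmol photons m⁻² s⁻¹, and confirm that it saturates the fresh material.
3. At each irradiance E, use the fluorescence F and the light-adapted maximum Fm′ to obtain Y = (Fm′ − F)/Fm′. Relative electron transport is rETR = 0.5 × Y × E, assuming that light is divided equally between the photosystems.
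4. Where the cells respond, fit rETR = E/(aE² + bE + c), calculate rETRmax = 1/(b + 2√(ac)), and compare it with today's value. Where they do not, test the fluorometer on a filtered blank and active algae before recording "transport undetectable".
5. Count pigmented and unpigmented cells, noting collapse and chytrid fungi. This is supporting information, because well-coloured cells can also lack transport.

Compare photophysiology between treatments only on dates when transport is measurable. If you miss a curve, state that variable fluorescence was detected and that this does not by itself demonstrate photosynthesis.

Finally, save some material. To distinguish dormancy from death in unresponsive flasks, you will need to restore favourable conditions and repeat the curves for a week or longer.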